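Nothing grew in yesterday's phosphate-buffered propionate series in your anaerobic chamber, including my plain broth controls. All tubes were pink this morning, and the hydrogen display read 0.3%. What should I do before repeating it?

Fix the chamber atmosphere first, because oxygen almost certainly stopped the growth. Pink resazurin means the medium is oxidized, and 0.3% hydrogen is too little for the catalyst to remove oxygen reliably. The run says nothing about propionate.

- Check the mixed-gas cylinder, regulator and valves, since an empty or closed supply is the likeliest cause. Purge with the approved mix until hydrogen reads about 2.5 to 3%, staying below 4%.
- Swap in a regenerated catalyst, especially if oxygen stays high once hydrogen is restored. Follow the manufacturer's baking instructions, and refresh the desiccant.
- Watch the readings overnight. Hydrogen will dip as oxygen is consumed, so top it up. If it keeps falling or the gloves sag, check the cuffs, gloves and airlock seals for leaks.

Make fresh broth with fresh reductant, typically 0.5 g/L cysteine hydrochloride, and leave it loosely capped inside for 24 to 48 hours along with your stocks and plasticware. Revive the strain from the freezer, as your working culture may also have been exposed.

Repeat the series once oxygen stays below about 20 ppm, uninoculated broth stays colorless and a plain broth culture grows. If the chamber won't hold, use gassed Hungate tubes meanwhile. Do warn the other users, as their cultures may need rescuing.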